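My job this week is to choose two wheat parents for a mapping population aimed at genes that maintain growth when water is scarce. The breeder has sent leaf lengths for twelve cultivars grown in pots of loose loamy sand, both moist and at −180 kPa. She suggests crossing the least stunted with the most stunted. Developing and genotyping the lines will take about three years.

I could spend those years mapping responses to hard soil. Drying can push even loose loamy sand towards 1 MPa, beyond the 0.75 MPa that stunts wheat with water freely available. The evidence is narrow, so I'll measure our soil's resistance, wet and dry. Before crossing, I'll also grow the candidates in well-watered sand, loaded to 0.75 MPa or left near 0.2 MPa, and compare proportional leaf shortening with her results. If her extremes separate just as before, impedance probably explains them, and I'll rescreen for parents in vermiculite, which barely hardens.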